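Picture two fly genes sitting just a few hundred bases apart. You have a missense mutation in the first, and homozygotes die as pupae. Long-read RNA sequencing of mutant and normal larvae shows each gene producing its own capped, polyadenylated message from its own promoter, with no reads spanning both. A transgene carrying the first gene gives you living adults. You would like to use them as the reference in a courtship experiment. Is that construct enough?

Those living adults appear because the transgene supplies enough of the missing function to carry them through development. Whatever the mutation damages and the transgene fails to supply stays damaged.

When would that make us worry about the neighbor? We would worry if both proteins were translated from one message. A single base change could then alter the stability or translation of that RNA and pull down both products, even if their jobs were unrelated. You could cure the lethality and still have a feeble fly, so you would supply both coding sequences intact.

But look at what the sequencing told us. These genes make separate messages, in the mutant as well as in normal animals. Our altered base is never part of the neighbor's RNA, and that route to a second deficit is closed.

So keep your single-gene construct and do the ordinary checks. Put it in a matched genetic background, count and inspect every adult that emerges, and compare courtship with wild type. If the rescued males court normally, you have your reference.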